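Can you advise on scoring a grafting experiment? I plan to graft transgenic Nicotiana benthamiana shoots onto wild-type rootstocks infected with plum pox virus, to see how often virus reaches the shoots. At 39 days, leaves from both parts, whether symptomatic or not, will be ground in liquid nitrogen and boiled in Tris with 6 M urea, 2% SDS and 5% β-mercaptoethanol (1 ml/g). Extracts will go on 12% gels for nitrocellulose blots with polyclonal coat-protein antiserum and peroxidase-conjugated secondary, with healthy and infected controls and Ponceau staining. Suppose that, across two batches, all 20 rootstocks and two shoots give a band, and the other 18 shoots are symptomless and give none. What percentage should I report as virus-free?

Let's start with what a blank lane means: coat protein in that piece of leaf was below the blot's detection limit. Our positive references are infected wild-type tissues, where plum pox virus accumulates abundantly. They show that extraction, transfer and antiserum work at high virus levels, while Ponceau shows that protein was loaded. Neither tells us how little virus we could see.

Now we ask how the shoots differ from those references. They are transgenic, presumably for resistance, and have been connected to an infected rootstock for weeks. Virus can keep arriving through the phloem even if the transgene suppresses its multiplication. A shoot holding a hundredth or a thousandth of the rootstock level, as a rough illustration, could easily give no band. So the detection limit does not affect both sides equally, and low-level infection is a likely outcome in precisely these plants. Lack of symptoms adds little, because low virus levels also tend to be symptomless. Virus confined to veins or unsampled leaves would be missed too.

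Could we simply be losing coat protein during extraction? Boiling in urea, SDS and reducing agent should solubilize it well in both tissues, so that is a minor concern.

We therefore shouldn't report 90% as virus-free. We can report that 18 of 20 shoots (90%) were symptomless with no coat protein detectable by immunoblot at 39 days, and that virus reached at least 2 of 20 (10%). Some or even most of the 18 may contain virus, and these data cannot say how many. To find out, we should test several leaves and stem above the graft by RT-qPCR, using a viral region absent from the transgene, and back-inoculate susceptible plants to check infectivity. Diluting infected extract into healthy extract would also establish the blot's limit.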